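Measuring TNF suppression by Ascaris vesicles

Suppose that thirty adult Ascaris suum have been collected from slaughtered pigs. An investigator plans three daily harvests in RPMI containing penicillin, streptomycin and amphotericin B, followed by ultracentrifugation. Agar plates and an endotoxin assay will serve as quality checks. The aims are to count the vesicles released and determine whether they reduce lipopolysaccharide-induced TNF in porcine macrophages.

The design needs two additions: continuous ciprofloxacin and daily mycoplasma testing. Lacking both a cell wall and lipopolysaccharide, mycoplasma resists penicillin and gives no endotoxin signal. It often tolerates streptomycin and seldom appears on ordinary agar. Once pelleted with vesicles, it can raise counts and alter TNF through TLR2.

Worms should pass through four quarter-hour and three hour-long washes in fresh 0.9% saline at 37 °C. Each millilitre contains 10 µg ciprofloxacin, 200 U penicillin, 200 µg streptomycin and 1.25 µg amphotericin B. The serum-free culture medium, changed daily, carries half as much of each. A harvest joins the pool only after clearing both plating and a dedicated mycoplasma assay, such as PCR. Culture ends by day three.

Endotoxin still needs measuring, since a stock at 8 EU/mL making up one twentieth of a well contributes 0.4 EU/mL. Controls comprise vesicles alone, vesicle-depleted fractions and processed worm-free medium.

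Evidence for the regimen is narrow, and its influence on vesicles is unknown. Parallel cultures lacking ciprofloxacin, also screened for mycoplasma, provide a check.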